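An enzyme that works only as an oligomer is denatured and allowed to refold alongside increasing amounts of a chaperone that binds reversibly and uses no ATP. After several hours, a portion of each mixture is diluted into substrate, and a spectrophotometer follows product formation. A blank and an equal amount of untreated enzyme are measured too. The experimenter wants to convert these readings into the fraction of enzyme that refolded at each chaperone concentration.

Begin with what enters the cuvette. Let E be the concentration of subunits already assembled, and M that of nearly native subunits still unassembled, many of them chaperone-bound. The recoverable total is R = E + M, but the blank-corrected slope is v = kE, where k is a constant. An initial rate therefore misses M entirely.

Chaperone enters the cuvette too. At free concentration C, the unbound fraction of monomers is f = Kd/(Kd + C). If C is twice Kd, only a third are free. In a simple model where two free monomers must meet, assembly scales with f² and slows ninefold. More chaperone thus means a longer lag, sometimes beyond ten minutes, and a worse early undercount.

As M assembles, v climbs toward kR. The steepest sustained slope is therefore the best estimate of R, and the procedure follows.

1. Set the duration with the highest chaperone concentration, recording until the slope stops increasing. Readings every 10–15 seconds for 30–60 minutes are a sensible but unvalidated first attempt.
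2. Hold enzyme concentration and dilution constant, since both affect assembly. Provide ample substrate and record from the moment of mixing.
3. Compute slopes in a moving window broad enough to average out noise, then fit each trace's own steepest straight stretch.
4. Cancel k using the untreated enzyme: yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope).
5. Extrapolate the fitted line to the starting absorbance, and report that time as the lag.
6. Record longer if acceleration continues. If substrate depletion or accumulating product cuts it short, the yield is a lower bound.

This reasoning assumes little new folding during the assay, so confirm that activation is much faster than refolding from denaturant. The lag should also grow with chaperone and shrink with more enzyme at a fixed ratio. These checks matter because the evidence comes from GAPDH with trigger factor, and even there the lag may not explain the whole decline at large excess.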